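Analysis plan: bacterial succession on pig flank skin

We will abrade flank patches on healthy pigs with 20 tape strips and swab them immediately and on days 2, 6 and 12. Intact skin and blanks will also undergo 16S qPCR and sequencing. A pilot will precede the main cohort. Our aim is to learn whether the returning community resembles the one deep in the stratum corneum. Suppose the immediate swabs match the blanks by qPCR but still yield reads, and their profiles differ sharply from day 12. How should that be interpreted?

Reporting that newcomers replaced the deep community would mistake background for biology. Reads from a swab at blank level may come largely from reagents, so they cannot define that community. Nor do they show that the skin is sterile, since swabs might miss bacteria in follicles.

On healthy human upper buttock skin, about 15 strips can eliminate detectable signal by removing the layers that supply most swabbed bacterial DNA. The evidence for that count is thin and labs get different results, so we will treat it as a risk in pigs and measure our own limit.

In three to five animals, we will swab separate patches after 0, 5, 10, 15, 20 and 30 strips, and run qPCR beside swab, tape and extraction blanks. The greatest depth reliably above background will become the deep reference, whatever depth the abrasion requires. Every animal will provide its own intact patch, deep reference patch and one abrasion per visit.

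We will report blank-level swabs only as having no detectable load, and exclude them from composition comparisons.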